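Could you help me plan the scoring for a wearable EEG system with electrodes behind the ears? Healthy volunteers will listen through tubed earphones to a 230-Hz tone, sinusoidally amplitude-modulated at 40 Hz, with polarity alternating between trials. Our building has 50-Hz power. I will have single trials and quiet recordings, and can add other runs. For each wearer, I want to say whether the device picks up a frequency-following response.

Put the sidebands on your target list alongside the carrier before you examine any responses. They lie at the carrier plus and minus the modulation rate, so your list is 190, 230 and 270 Hz. You would drop any that fell on a mains harmonic, but none does. Analyze the 40-Hz envelope response separately.

Phase locking to any of those three components is a frequency-following response. A healthy listener occasionally passes at the upper sideband while failing at the carrier, and carrier-only scoring misses that person. The evidence is thin and comes from the upper sideband of a fixed-polarity 220-Hz tone, so tally passes by frequency to see whether it holds for your tone and device. Keep the carrier, which is detected more often.

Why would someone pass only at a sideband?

Nobody knows. That person might encode the sideband more strongly while a weak carrier response sinks into the noise, or the detection test might produce the pattern. The remaining steps are the same either way.

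Average each polarity in the time domain, subtract one average from the other, and take the spectrum. Adding them would cancel all three targets.

Use one test for every wearer. You can subtract the resting power spectrum, compare each bin with the mean of the others by permutation, and look for a significant peak within ±2 Hz of each target.

Three targets give noise more chances, so run the complete rule on separate, matched silent epochs. Tighten it if it passes more often than your intended false-positive rate. Also record with the earphone tube clamped. Electrical leakage contains sidebands, and a peak that remains cannot count as neural.

If nothing passes, review noise and trial count, then report "not detected," which does not establish impairment. Otherwise, credit the wearer with a response at whichever target clears the checks, name it, and don't label a sideband-only result abnormal.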